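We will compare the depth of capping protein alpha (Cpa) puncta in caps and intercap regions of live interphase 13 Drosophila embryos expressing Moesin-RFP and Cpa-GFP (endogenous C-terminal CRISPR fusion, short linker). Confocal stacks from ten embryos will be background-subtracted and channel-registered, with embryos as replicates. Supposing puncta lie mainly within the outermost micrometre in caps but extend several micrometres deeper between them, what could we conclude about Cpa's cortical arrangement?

A misleading result that survived registration and replication would most plausibly come from the tag, which every embryo shares. The C-terminal region of Cpa contributes to barbed-end binding, so GFP could weaken capping. However, endogenous tagging avoids overexpression, and the comparison is between neighbouring regions containing the same fusion. A modest affinity loss would mainly raise the diffuse background. Creating the pattern would require region-specific mislocalization over several micrometres, which is unlikely if Moesin-RFP shows normal caps and furrows. Viable, fertile homozygotes would add reassurance.

Optical blur is another shared error. Confocal axial resolution is roughly 0.7–1 µm, so the thickness of the cap layer is near the measurement limit. Blur would not, however, spread puncta several micrometres deeper only between caps, and attenuation with depth would tend to hide deep puncta.

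Geometry affects the wording of the conclusion. The membrane folds inward between caps, so a punctum several micrometres below the embryo surface may still lie immediately beside a furrow membrane. The Moesin channel can show whether the deep puncta follow these actin-rich walls.

The supported conclusion is that Cpa, as reported by the fusion, has a regionally distinct arrangement in interphase 13: a thin apical layer in caps and a deeper distribution between them, plausibly along nascent furrows. Depth should be reported from the local apical surface. The result describes where Cpa lies, without by itself establishing a thicker intercap cortex or different capping activity.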